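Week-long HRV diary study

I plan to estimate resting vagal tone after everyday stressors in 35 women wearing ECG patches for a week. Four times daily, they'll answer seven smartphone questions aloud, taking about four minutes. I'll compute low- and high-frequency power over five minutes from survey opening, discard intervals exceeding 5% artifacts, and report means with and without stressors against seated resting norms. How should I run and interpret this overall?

Change the window before running this, because it will mostly measure HRV during speech, which cannot be compared with seated resting norms. Answering aloud occupies about four of your five minutes. Speech brings quick inhalations and long exhalations, shifting respiratory heart rate variation toward the low-frequency band. High-frequency power can therefore fall without any change in vagal tone. Your artifact filter will keep these genuine beats, and women may talk more when reporting stressors, biasing that comparison too.

Instead, have them sit silently for a minute or two, record five quiet minutes, and then answer. Compare log high-frequency power within women, adjusting for time of day, and avoid interpreting low-frequency power as vagal tone.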